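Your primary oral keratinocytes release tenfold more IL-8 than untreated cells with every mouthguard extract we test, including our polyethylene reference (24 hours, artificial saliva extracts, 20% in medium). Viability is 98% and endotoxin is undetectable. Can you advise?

The artificial saliva is the likeliest cause, since polyethylene should be inert. At 20%, even salt-only saliva can raise IL-8 this much in oral keratinocyte monolayers without affecting viability. The mechanism is unclear, so adjusting calcium or osmolality may not help.

I'd compare untreated cells with fresh saliva at 1, 2.5, 5, 10 and 20% (even 5% may be active), saliva taken through the extraction without any material, and 20% calcium-free PBS. If fresh saliva raises IL-8, use the highest inactive concentration. Should that dilute your extracts too far, extract directly in culture medium or pilot 3D oral tissue, where saliva seems to affect IL-8 less. If only the processed blank raises it, change the vessels and pre-rinse the filters. If PBS does too, suspect medium dilution, which extracting in medium fixes.

Then retest the mouthguards against a matched blank, with IL-1-beta in the same vehicle as a positive control. Don't call them irritant or inert yet, because this background could hide a real effect.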